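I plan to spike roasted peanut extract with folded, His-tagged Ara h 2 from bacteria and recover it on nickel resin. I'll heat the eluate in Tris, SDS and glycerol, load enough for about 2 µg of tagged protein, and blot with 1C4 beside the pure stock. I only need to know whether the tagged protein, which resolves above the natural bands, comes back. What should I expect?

Best answer: You have one antibody facing two forms of a protein, and a selective detector can report one form as missing. Indeed, without reductant, 1C4 can overlook natural Ara h 2 from roasted peanuts even while the recombinant stains well.

For that to mislead you, though, your conclusion would have to depend on seeing the natural protein. Yours concerns only the folded recombinant, which 1C4 detects with or without reduction. Any natural protein carried along may be invisible without changing your answer.

Run the blot in your planned buffer, with 1C4 at 1:1,000. If recovery works, expect a band level with the pure stock.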